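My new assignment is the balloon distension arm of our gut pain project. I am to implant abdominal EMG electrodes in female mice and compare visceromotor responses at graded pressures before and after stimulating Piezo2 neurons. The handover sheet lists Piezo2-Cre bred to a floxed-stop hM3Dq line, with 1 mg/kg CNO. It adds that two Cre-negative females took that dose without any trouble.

Those two females had no receptor, so they tell me nothing about safety. With hM3Dq across the whole Piezo2 lineage, that dose can be fatal to females, whichever instrument I attach. Tiny systemic doses and spinal injection still cause dyspnea, leaving no known working range.

The fix has to come before electrode surgery. I'll request Piezo2-Cre animals with no hM3Dq transgene and put retrograde hSyn-DIO-hM3Dq-mCherry AAV, about 5 µL in 20 µL of saline, into four spots in the distal colon's muscle wall. Expression takes two months. Then I'll run baseline distensions, inject 2 mg/kg CNO intraperitoneally, keep an eye on respiration, and repeat within one to two hours. Histology must show label at T13–L2 and L6 but not L4.

Males go through everything as my positive control, and I'll test sex by treatment. Flat female curves could be real, so they won't prompt a higher dose. That expectation rests on sparse saline-infusion data, though, and balloon responses may differ, so my pilot needs both sexes.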